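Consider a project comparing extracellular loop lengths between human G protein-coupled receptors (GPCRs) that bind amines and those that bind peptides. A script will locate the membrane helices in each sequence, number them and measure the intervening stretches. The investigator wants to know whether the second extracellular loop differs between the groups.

Choosing the benchmark leader assumes that an average describes every family. But overall accuracy is wF + (1 − w)R, where w is the family's share, F its accuracy and R the accuracy elsewhere. When w is small, F barely registers. Indeed, some good scorers miscount about half of one human GPCR collection. Since results and rankings change between labs, estimate F yourself for several predictors on about 50 well-characterized receptors, requiring roughly 90% with no weak subfamily. Until then, measure these loops from curated annotation or an experimentally constrained consensus.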